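**Choosing spectra for automated backbone assignment of a large membrane protein**

In proton-detected magic-angle spinning NMR of a perdeuterated, back-exchanged beta-barrel near 280 residues, expect FLYA, the automated assignment module of CYANA, to assign only about a quarter of the sequence confidently from the six standard 3D spectra, even with excellent resolution. These are (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. They do work well for stretches with distinctive or well-dispersed shifts.

To roughly double coverage, to about half the sequence, add either the 4D pair, (H)COCANH and (H)(CO)CACONH, or the 3D nitrogen-linking pair, (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. Expect further spectra to add only another 5–10% of the sequence. Which pair gives more for equal measurement time is not established.

Overlap and similar shifts may leave sequential links ambiguous, but this has not been shown to be the cause. Weak or missing peaks could be the limit instead, in which case longer averaging of the weakest standard spectra might do as well as an extra pair.

A workable FLYA setup defines the experiments in a custom library and uses tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, with ten runs, a population of 50 and 15,000 iterations. Accept shifts that agree in at least 80% of runs. Count only stretches of two or more residues, each with at least two assigned backbone atoms. Confident assignments are not necessarily correct, so verify them against the spectra. With a full set of about a dozen spectra, manual extension can bring coverage to roughly two thirds.

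These expectations rest on a single set of spectra from human VDAC1 in DMPC 2D crystals, at 800–950 MHz and 55–91 kHz spinning. Whether they hold for other membrane proteins, fully protonated samples or other assignment software is not established.

To decide what your protein needs, run FLYA on the six spectra and inspect the gaps. If coverage suffices, verify it and stop. If peaks have several candidate neighbors, add one pair. If linking peaks are weak or missing, try improving sensitivity first. If many are absent even from (H)CANH, examine motion, back-exchange and sample quality.

If you must commit spectrometer time before you can check, plan for the six spectra plus one complete pair.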